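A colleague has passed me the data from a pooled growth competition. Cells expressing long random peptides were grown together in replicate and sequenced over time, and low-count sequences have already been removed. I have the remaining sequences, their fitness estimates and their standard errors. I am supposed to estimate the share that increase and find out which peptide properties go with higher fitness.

What is my independent unit? I am tempted to say the sequence, but synthesis quirks and later mutations can leave whole families of nearly identical peptides. Neither the count filter nor agreement among replicates excludes them. Treating every member as a fresh draw would let one ancestor sway the rate and slopes while making the intervals too narrow.

So I'll start with pairwise Hamming distances, including flanks, and switch to edit distance if lengths differ. Unrelated peptides should mismatch at about 94% of random positions. I'll plot the distances, run single-linkage clustering over a range of cutoffs, and settle where membership is stable. Then I'll see how many hits sit in the biggest families.

For the rate, each family contributes its member with the highest w = 1/SE², since picking the fittest would favor lucky measurements. Significant risers among these, over the family total, give the estimate and its interval. For predictors, I'll fit family as a random effect and confirm the conclusions with representatives alone.

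My write-up must say that this covers detectable families, because clustering cannot recover peptides lost before counting.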